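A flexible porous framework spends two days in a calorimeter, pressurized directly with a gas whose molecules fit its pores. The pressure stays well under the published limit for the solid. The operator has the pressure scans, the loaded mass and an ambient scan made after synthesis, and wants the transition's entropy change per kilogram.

**Does the original scan still describe this sample?**

It may not. Even below published limits, penetrating gas can lastingly shift the transition by tens of kelvin within hours.

**Why might dividing by the loaded mass mislead?**

Much of that mass may have stopped transforming, some by becoming a dense polymorph.

**What should the operator do first?**

Characterize the powder as a new material, since the effect's size is uncertain across frameworks. Remeasure its ambient transition, and obtain mass fractions by diffraction on both sides. Report ΔS(total) alongside ΔS(active) = ΔS(total)/[1 − w(dense) − w(untransformed)].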